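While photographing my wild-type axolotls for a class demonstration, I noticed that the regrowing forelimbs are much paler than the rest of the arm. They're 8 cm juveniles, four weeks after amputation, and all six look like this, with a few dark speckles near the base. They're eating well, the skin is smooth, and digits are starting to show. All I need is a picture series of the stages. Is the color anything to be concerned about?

No, that's normal. Pigment cells repopulate a regenerating limb more slowly than it grows, so it looks pale at four weeks. The speckles near the base are melanophores spreading in from the stump, and the color should fill in over the next few weeks to months. With smooth skin, good appetites and digits appearing, your animals are doing well.

For a series that compares nicely:

1. Photograph two or three times a week while the digits separate, then weekly.
2. Use a shallow dish of cool tank water and let the animal settle, which usually makes anesthesia unnecessary.
3. Choose a dark, matte background to show off the pale tissue, and light it from the side with an LED to avoid glare and heat.
4. Keep the distance, exposure and white balance fixed, with a ruler and the animal's ID in the frame.

Try to include the opposite forelimb if it's intact, so the class can watch the new one catch up in both size and color.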